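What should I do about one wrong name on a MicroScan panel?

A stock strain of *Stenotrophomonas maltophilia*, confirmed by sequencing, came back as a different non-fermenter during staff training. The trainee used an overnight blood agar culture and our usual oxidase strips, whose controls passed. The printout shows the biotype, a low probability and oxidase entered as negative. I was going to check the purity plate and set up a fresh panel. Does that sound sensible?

Best answer: It does, so go ahead. With this species, it is worth looking at the oxidase entry first, because certain products give a positive reading that can steer MicroScan to another organism. In that case you would retest with another manufacturer's product and recalculate from the existing wells.

Your printout already shows a negative, which is the expected entry for *S. maltophilia*. The strips therefore did not cause this mismatch. Inspect the purity plate, prepare a fresh inoculum at the specified density, and repeat the panel with the recommended incubation.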